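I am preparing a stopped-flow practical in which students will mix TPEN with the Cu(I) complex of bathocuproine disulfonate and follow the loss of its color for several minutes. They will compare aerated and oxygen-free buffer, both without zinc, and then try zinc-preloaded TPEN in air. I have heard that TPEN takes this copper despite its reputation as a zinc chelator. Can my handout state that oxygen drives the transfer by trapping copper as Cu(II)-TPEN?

Yes. In aerated, zinc-free buffer, oxygen converts TPEN-bound Cu(I) to the much more stable Cu(II) complex, and that pulls nearly all the copper off bathocuproine disulfonate within minutes. Without oxygen, expect only about a third to move.

Have the students record a trace without TPEN as their reference, then the aerated and oxygen-free reactions at matched concentrations. For the last run, premix TPEN with equimolar zinc. You can state that this blocks capture over those minutes, but present sluggish zinc release as the leading explanation for the block. Keep the oxygen statement tied to buffer, as copper-loaded cells could hand over excess Cu(I) directly.

Then draw out the consequence. Zinc prevents TPEN from taking copper, so reversing a biological effect with zinc does not reveal which metal was responsible. The first design to try in cells compares vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 loaded with equimolar Cu(I), with viability read throughout and copper loss confirmed.

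Put the oxygen mechanism in the handout as fact, and tell students to check copper before crediting zinc.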